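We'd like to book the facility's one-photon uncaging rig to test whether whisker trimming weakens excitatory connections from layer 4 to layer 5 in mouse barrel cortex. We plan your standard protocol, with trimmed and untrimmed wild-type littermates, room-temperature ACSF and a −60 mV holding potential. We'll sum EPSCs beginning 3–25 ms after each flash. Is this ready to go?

Most users worry about glutamate acting directly on the recorded cell, but your 3 ms cutoff deals with that.

I would look instead at the stimulated end, where the flash excites inhibitory cells along with those you are testing. A measurement that sets off its own damping reads low, and a treatment that alters the damping will seem to alter the thing measured.

With uncaging, parvalbumin (PV) interneurons get their spikes in first and probably hold some excitatory cells below threshold. The loss varies among layers and looks substantial in layer 4. If trimming reduces that inhibition, a real weakening could be masked. If it increases it, you could report weakened connections that haven't changed.

Please postpone the booking until you can silence PV cells during the flashes. Don't substitute a GABA-A blocker, as the slices will turn epileptiform. Switch to PV-Cre littermates and inject Cre-dependent eNpHR3.0 virus 2–4 weeks ahead, checking coverage of the grid in both groups. We'll set full-field 593 nm light to start 7 ms before each flash and end 60 ms after it, and adjust it until labelled PV cells give no evoked spikes. Allow time for two maps per cell, with and without yellow light. Test trimming on the silenced maps, and report both groups' silenced-to-control ratios.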